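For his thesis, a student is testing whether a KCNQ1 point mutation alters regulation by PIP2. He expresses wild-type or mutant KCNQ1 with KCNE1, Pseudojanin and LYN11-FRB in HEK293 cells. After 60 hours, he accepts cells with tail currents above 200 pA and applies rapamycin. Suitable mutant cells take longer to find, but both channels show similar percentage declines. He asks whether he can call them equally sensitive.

**1. Why do similar declines fail to settle the question?**

Each percentage assumes an untouched starting current. Rapamycin only relocates Pseudojanin, which has been active since it was expressed. With its anchor present, it can almost eliminate KCNQ1/KCNE1 current beforehand. His 200 pA cutoff would then exclude the cells that were hit hardest.

**2. Which measurement should come first?**

Each channel needs its own control with catalytically dead Pseudojanin plus anchor. He should pick 10–25 cells per group by fluorescence, drop the cutoff, and record without rapamycin at a fixed delay after break-in. Dividing end-of-pulse and peak tail currents by capacitance gives densities. At each voltage, basal inhibition is 1 − (mean density with active enzyme / mean density with dead enzyme).

**3. How does the outcome change his analysis?**

Matching baselines allow him to compare after/before ratios against dead controls followed for the same time. A lowered baseline is a result to report, and the rapamycin response then concerns only what was left. Experience differs between labs, so he must check for suppression before assuming either outcome.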